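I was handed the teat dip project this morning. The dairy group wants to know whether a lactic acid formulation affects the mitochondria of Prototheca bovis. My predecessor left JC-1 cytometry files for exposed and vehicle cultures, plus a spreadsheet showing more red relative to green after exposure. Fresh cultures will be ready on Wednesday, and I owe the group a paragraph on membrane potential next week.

First I need to see what deliberate depolarization looks like in these cells. In the related P. wickerhamii, the uncoupler CCCP can drive red/green upward, which would ordinarily mean a stronger potential. That finding is thinly documented, and I can't assume it carries over to P. bovis, but it makes the spreadsheet unsafe to interpret alone.

On Wednesday, then, I'll stain a CCCP titration, vehicle and dip in one batch, keeping unstained aliquots for background subtraction. For every culture, I'll divide each corrected red/green value by its vehicle value and plot both colors individually.

Suppose CCCP lands well under 1. Then the normal reading provisionally stands, and I'll seek agreement from another potential dye with its own working uncoupler control.

Suppose it stays around 1 or rises. Then my paragraph can say only that the ratio increased, perhaps through some mitochondrial effect, with no direction established. I mustn't argue that the dip depolarizes because it resembles CCCP. Both might simply change dye uptake. I'll also run propidium iodide separately, since leaky cells could stain differently.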